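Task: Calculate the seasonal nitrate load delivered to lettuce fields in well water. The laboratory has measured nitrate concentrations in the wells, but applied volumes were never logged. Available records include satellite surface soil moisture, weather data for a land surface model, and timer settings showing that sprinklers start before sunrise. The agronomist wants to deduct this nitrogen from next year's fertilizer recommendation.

Equal water can produce wetter modeled soil when pulsed than when continuous, even averaged over the whole day. An offset of 0.01 cm³/cm³ can change fitted irrigation by 20% or more, so a constant rate may inflate the nitrogen credit by about half while correlation remains high.

To prevent this, fit water amounts using the timer settings, then multiply volume by concentration.

Reports of the effect are mixed, so verify it. Run both schedules with equal water, and divide their moisture difference at observation times by Δmoisture/Δirrigation to approximate the irrigation error.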